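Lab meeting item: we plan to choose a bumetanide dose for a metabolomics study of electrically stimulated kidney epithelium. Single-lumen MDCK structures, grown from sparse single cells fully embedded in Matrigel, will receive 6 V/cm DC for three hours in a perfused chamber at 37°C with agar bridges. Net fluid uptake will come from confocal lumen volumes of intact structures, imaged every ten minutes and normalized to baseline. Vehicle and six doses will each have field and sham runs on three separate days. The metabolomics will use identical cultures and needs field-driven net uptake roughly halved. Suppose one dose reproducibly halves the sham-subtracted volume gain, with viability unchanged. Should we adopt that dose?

The quantity to be halved is field-driven net fluid uptake, so the first step is to establish whether lumen volume measures it. In an intact, closed, single-lumen cyst, the volume gained equals the fluid entering minus the fluid leaving. Growth from sparse single cells makes fusion with neighbors unlikely, and confocal volumes avoid mistaking a change of shape for swelling. Rupture could reduce the apparent gain, but imaging every ten minutes would show a substantial collapse as an abrupt drop.

Next comes the subtraction. Bumetanide may reduce resting secretion as well as the response to the field, which would mislead if every dose were compared with a vehicle sham. Here each dose has its own sham, so the effect on resting secretion is removed at that same dose. Normalizing to baseline accommodates variation in starting size, and there is no evident reason for cysts from the same cultures to differ systematically between doses. Heating and electrode products could distinguish field from sham, but perfusion at 37°C and agar bridges address them, and vehicle and drug receive the same field. Unchanged viability argues against the reduction being due to cell death, while repetition over three days argues against a peculiar preparation.

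The remaining question is what the halving means. Bumetanide inhibits NKCC1, but lumen volume also reflects leakage and the resistance of the surrounding gel, so half the volume gain need not mean half the transporter activity. That would matter for a claim about NKCC1 flux. The stated requirement, however, is net uptake, which already includes those contributions. Likewise, drug access through Matrigel and epithelial polarity could make the dose transfer poorly to a monolayer, but the metabolomics will use identical cultures.

The calibration thus measures the required quantity in the system where it will be used, and there is little risk that it has selected the wrong dose. The dose should be adopted and the metabolomics run as planned.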